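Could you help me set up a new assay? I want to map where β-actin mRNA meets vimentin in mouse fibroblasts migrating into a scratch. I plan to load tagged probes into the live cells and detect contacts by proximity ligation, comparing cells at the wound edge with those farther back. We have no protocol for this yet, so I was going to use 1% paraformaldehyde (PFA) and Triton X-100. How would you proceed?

A quick run could make contacts look scarce when the preparation is holding the signal down. With poly(A)+ mRNA and vimentin in A549 cells, 1% PFA and Triton give less ligation signal than methanol and acetone, and microtubule-stabilizing buffer does not make up the difference. Probe volume and vimentin staining are similar, so handsome images would give you no warning.

My bet is that your fibroblasts and transcript will behave the same way, and you have no protocol to lose. Rest the loaded cells in growth medium for 15 minutes, fix for 10 minutes in −20 °C methanol, and transfer to −20 °C acetone for 2 minutes. Score puncta per probe volume in whole-cell stacks. Untagged probes should give next to nothing, as should cells whose vimentin you have depolymerized, for instance with 6 mM acrylamide for 4 hours. A matched PFA coverslip taken through ligation will tell you whether my bet pays off.

Start with the solvents on every experimental coverslip, and express the wound edge relative to the cells behind it.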